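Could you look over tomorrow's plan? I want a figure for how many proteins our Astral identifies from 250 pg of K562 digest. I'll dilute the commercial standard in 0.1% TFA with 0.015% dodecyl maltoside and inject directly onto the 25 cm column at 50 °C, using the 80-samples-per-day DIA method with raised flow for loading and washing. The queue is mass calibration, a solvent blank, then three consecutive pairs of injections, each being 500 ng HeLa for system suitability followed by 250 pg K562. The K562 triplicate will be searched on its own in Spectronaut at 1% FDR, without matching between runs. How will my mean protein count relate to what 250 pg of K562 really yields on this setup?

Every K562 injection follows a HeLa load 2,000 times larger, so the main concern is peptide retained in the needle, valve and column. Carryover of just 0.05% would deliver 250 pg, as much as the intended sample. With a short wash, a rough expectation is 0.1% or more for many peptides, especially hydrophobic ones. Heat and raised flow help, but are unlikely to make this negligible, and dodecyl maltoside in the next injection may release adsorbed material.

Both digests are human and share most of their proteins. Carried-over peptides are genuine matches, so neither the 1% FDR nor searching K562 alone will remove them. All three replicates receive similar contamination and could agree well, while the only blank precedes any HeLa. Adsorptive loss from the dilute standard acts in the opposite direction, but the detergent should keep it modest.

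The mean count will most likely overestimate what 250 pg of K562 yields, possibly substantially, because depth rises steeply with input in this range. The K562 triplicate should run first, after washing and a clean diluent blank, with HeLa moved to the end. Any suitability check needed beforehand should use a similarly low load. A diluent blank directly after the final HeLa injection would show how much carryover the original queue would have introduced.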